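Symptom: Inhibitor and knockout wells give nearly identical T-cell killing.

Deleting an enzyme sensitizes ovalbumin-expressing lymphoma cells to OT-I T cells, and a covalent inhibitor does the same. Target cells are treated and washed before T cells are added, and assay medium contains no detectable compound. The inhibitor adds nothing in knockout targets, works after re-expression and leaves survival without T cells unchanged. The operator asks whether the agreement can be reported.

Likely cause: Both interventions sensitize the targets through the same enzyme.

Assessment: Agreement can deceive when immune cells also encounter the compound. During systemic dosing, a drug may reduce infiltration yet slow growth as much as an immune-activating deletion. Here, washing confines exposure to the lymphoma cells, so that route is absent.

Action: Calculate killing as 1 − (live targets with T cells / live targets without T cells) for each condition, and report the agreement across independent replicates. If you later dose animals, check immune effects there, because results in that setting are inconsistent between labs.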